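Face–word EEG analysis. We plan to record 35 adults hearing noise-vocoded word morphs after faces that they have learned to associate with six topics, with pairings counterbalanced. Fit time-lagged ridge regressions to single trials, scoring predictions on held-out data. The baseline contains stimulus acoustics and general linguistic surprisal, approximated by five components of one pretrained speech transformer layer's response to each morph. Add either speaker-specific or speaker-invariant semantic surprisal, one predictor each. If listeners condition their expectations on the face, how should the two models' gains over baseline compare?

Let's draw the same morph twice, after two different faces. Its acoustics and transformer components are identical, and speaker-invariant surprisal takes no account of which face appeared. Only speaker-specific surprisal tracks how well the word suits that speaker's topic.

Could five components leave some general surprisal unexplained, which we then miscredit? They surely leave some. But to produce a false advantage, that remainder must align better with the speaker-specific predictor than with the invariant one. It belongs to the sound, and counterbalancing makes the same sound expected in some pairings and unexpected in others. So it should mostly add noise or help the invariant predictor, which is better placed to absorb it.

Could one model win through flexibility? Each adds one predictor over the same lags, and we score held-out data, so neither has a built-in advantage.

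If listeners condition their expectations on the face, we should therefore see a larger gain for speaker-specific surprisal, probably strongest a few hundred milliseconds after word onset. The invariant model may gain a little through shared variance or gaps in the baseline. Both gains will be small in noisy single-trial EEG, and our test is their paired difference across listeners.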